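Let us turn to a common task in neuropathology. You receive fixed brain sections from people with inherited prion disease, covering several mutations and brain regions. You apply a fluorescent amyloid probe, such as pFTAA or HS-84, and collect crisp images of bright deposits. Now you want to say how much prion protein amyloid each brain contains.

First, find the cores without your probe. For each mutation and region, use thioflavin S and a mid-region prion protein antibody on neighbouring sections. Then ask whether your probe lights those very cores.

Why bother? Both probes label A117V neocortical plaques, yet in F198S cerebellum they can miss the core and illuminate a halo. That halo is probably amyloid-β, so ruling out tau won't protect you from measuring the wrong protein. The observations are few, so immunostain for amyloid-β yourself. If the cores stay dark, measure them with thioflavin S, leaving the halos out.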